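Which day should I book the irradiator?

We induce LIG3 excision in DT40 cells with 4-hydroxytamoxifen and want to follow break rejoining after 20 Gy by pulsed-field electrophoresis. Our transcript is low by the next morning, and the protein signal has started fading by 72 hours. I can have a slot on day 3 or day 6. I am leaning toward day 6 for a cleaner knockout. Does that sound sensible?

Take day 3. By day 6 your cells will be dying, whereas LIG3 function is usually nearly gone at 72 hours despite the lingering signal.

Not every lab finds this, so run a pilot first. Score apoptosis daily and test whole-cell extracts on 50 ng of cohesive-ended linear plasmid for an hour at 25°C. Divide joined DNA by joined plus unjoined DNA, and calibrate against uninduced extract dilutions. LIG1 and LIG4 contribute little in this tube, despite repairing chromosomal breaks. Minimal joining in healthy cultures is your cue to irradiate.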